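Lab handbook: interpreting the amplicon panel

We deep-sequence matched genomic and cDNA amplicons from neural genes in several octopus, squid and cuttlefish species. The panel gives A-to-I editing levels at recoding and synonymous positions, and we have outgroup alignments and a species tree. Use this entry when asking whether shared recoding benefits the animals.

Most people first discard edits that restore ancestral residues, but ancestry shows only that G was once tolerated.

1. Keep them, and call ancestral editing without the tested species, because substitution erases editing.
2. Count recoding and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw). If editability is worthless, at most NA = S × Nw/Sw prefer A.
3. Expect at least NA × RN + (N − NA) × RS replacements, using background nonsynonymous and synonymous A-to-G rates. Significantly fewer supports adaptation.
4. Vary species and calling rules separately, because labs' results conflict.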